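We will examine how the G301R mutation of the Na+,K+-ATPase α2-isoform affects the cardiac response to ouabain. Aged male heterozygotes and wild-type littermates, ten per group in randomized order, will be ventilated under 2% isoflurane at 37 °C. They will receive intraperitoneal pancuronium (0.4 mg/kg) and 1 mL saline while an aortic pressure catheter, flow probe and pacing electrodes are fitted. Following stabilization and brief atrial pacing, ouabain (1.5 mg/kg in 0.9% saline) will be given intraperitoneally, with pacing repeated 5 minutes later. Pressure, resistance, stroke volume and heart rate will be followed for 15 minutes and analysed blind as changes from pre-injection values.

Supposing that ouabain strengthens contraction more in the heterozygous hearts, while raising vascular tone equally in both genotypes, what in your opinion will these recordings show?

Mean pressure is approximately cardiac output multiplied by resistance. An equal rise in vascular tone gives both genotypes a similar extra afterload, against which the more strongly stimulated heart should eject more blood.

Injection, saline loading or anaesthetic drift could also move these variables. However, the 1 mL load precedes stabilization, and both groups receive the same handling in randomized order. To create a false genotype difference, these effects would have to differ between genotypes and rival a substantial ouabain dose within 15 minutes, which is unlikely. They mainly limit how precisely the shared change can be attributed to ouabain.

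Reflex slowing could confuse matters by lengthening filling and raising stroke volume. Isoflurane blunts the baroreflex, pancuronium is vagolytic, and pacing provides a comparison at matched rate, so this should be minor.

The recordings should therefore show a similar rise in resistance in both groups, with a more positive change in stroke volume in heterozygotes, either a larger increase or a smaller fall against the added afterload. Heart rate should change little or fall modestly in both. Cardiac output should consequently be better supported, and arterial pressure should rise more, in heterozygotes, with the stroke volume advantage persisting during pacing.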